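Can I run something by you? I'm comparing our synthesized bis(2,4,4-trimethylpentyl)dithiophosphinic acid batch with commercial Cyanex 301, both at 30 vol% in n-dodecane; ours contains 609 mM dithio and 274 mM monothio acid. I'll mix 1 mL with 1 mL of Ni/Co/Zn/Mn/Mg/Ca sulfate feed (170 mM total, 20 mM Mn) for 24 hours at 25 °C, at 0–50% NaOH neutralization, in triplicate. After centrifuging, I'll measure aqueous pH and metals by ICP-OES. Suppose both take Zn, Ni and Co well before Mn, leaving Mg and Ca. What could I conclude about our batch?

About 31% of your thio acid is monothio, which could help extract Mn. To spoil this comparison, though, it would have to pull Mn into the range where Zn, Ni and Co extract, and your supposed result shows that it doesn't. You're also testing the batch as made, so its contribution belongs in the result.

You could conclude that your batch reproduces Cyanex 301's selectivity order on this feed, separating Zn, Ni and Co from Mn while rejecting Mg and Ca. Plot extraction against measured equilibrium pH to compare the separation windows. If those also agree within triplicate scatter, it's a working substitute for this extraction step without further purification.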